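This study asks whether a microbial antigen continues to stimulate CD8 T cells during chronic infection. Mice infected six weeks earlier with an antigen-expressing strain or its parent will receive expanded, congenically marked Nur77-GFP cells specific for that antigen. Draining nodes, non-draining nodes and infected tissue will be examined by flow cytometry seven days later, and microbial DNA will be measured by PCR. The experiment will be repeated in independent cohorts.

The primary endpoint will be dilution of CellTrace Violet applied just before transfer. GFP will remain exploratory unless it distinguishes the two infections, because expanded cells can show equal reporter levels at this time despite severalfold differences in proliferation.

Donors will be gated on the congenic marker, with unlabelled host CD8 cells defining the fully diluted region. Each sample will yield F = 100 × fully diluted donors / all donors. For each node type, we will estimate mean F with antigen minus mean F with the parental strain, blocking by cohort. A reproducibly positive contrast will establish antigen-dependent stimulation beyond bystander division.

Non-draining nodes will be analysed as test sites. They can show as much dilution as draining nodes, and a low PCR signal will not qualify them as negative controls. Antigen-dependent accumulation of fully diluted donors in infected tissue will provide corroboration.

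F describes recovered cells and does not estimate how many transferred cells responded. Any claim about where recognition occurred will require an earlier harvest or egress blockade after homing.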